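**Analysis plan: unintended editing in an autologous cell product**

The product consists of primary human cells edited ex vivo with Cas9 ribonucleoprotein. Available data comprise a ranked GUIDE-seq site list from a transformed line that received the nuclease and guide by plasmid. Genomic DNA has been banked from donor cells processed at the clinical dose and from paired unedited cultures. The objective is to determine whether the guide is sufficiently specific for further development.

We will deep-sequence the union of GUIDE-seq hits and computationally predicted sites in the banked primary-cell DNA. Prediction will be genome-wide, accepting up to three mismatches over the 19 PAM-adjacent nucleotides. Negative cell-line results will exclude no candidate.

Testing hits alone could falsely reassure, because tagging misses some low-frequency cleavage and susceptibility can reorder between systems. The frequency of such omissions remains uncertain.

Paired controls will define background per locus, and faint signals will require confirmation in independent donors. Any specificity claim will await the full panel and state its coverage and detection limit.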